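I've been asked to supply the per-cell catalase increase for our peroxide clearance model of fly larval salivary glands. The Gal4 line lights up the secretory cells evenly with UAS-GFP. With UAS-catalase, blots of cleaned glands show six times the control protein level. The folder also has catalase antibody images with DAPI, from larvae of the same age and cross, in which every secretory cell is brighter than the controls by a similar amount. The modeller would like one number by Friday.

The usual move is to give every cell the blot ratio, which fails when a minority of cells make most of the protein. Even GFP can't exclude that, since another protein may accumulate differently under the same driver. I would need a stain for catalase itself, with all cells counted, and I already have one. It matches the blot conditions and shows the whole population rising together. The responding fraction is essentially one, so there is nothing to correct. I'll send sixfold as the per-cell estimate, with the uncertainty from the replicate blots.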